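HepG2 liver cancer cells contain almost no RNA for the chromatin enzyme NSD1. Knocking it down there probably achieves little, which invites the verdict that the enzyme is redundant. Whenever a customary stock is presumed competent without checking, its limitations can pass for facts about a gene.

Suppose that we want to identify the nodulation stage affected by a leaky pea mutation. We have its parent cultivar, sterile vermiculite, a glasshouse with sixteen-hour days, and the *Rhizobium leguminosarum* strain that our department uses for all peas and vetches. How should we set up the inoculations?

The all-purpose inoculant would be another stock taken on trust:

- HepG2 corresponds to the departmental strain.
- Unchecked enzyme expression corresponds to unchecked compatibility with this cultivar.
- A false "redundant" corresponds to a false "blocked early".

In *Medicago*, the suboptimal strain 1021 can, for unknown reasons, exaggerate a weak mutant's early delay while wild-type timing looks ordinary. In pea this is only a suspicion.

Since a leaky allele's apparent stage may depend on its partner, first rank several strains by the parent's shoot dry weight under low nitrogen. Then give both genotypes the usual strain or the best alternative, at equal density. Count primordia, white nodules and pink nodules at three times spanning wild-type development. Base the stage on defects seen with both strains, and label any delay confined to one as strain-dependent.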